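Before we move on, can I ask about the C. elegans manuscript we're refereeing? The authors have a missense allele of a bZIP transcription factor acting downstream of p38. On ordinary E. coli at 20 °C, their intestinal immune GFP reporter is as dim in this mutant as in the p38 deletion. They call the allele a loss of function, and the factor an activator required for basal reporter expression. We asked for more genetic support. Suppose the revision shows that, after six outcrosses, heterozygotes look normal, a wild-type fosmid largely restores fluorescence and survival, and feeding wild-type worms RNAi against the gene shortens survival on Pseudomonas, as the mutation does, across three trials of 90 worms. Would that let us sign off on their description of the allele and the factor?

Let's see what each result would buy us. Six outcrosses make an unlinked mutation unlikely, and fosmid rescue largely answers the worry about a linked one. The fosmid carries neighbouring genes too, but the RNAi points to the same gene, and three trials of 90 worms are respectable. We can be fairly comfortable that they have the right locus.

Does recessiveness plus rescue mean loss of function? Usually, but the fosmid also supplies extra normal protein, often from many copies, and bZIP proteins dimerise and compete for DNA sites. Wild-type protein could dilute or displace a mutant that is actively doing something harmful, and even one normal copy might suffice in a heterozygote.

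Then the RNAi seems to settle it, until we consider the Pseudomonas. Besides killing worms, it induces their defences, so that assay asks whether the factor is needed during infection. The claim concerns basal expression on E. coli, and none of these experiments removes the factor and looks at that.

Is there a coherent alternative? Suppose the factor represses the reporter until p38 phosphorylation converts it into an activator. A missense protein unable to respond would be stuck repressing, and would look just like the p38 deletion. It could be recessive and rescuable. Knockdown would still shorten survival by preventing induction, yet basal fluorescence could remain substantial. Every proposed result fits both models, although they give opposite accounts of the allele.

So we shouldn't sign off yet. We should ask for a clean deletion of the factor, with the reporter measured on ordinary E. coli, both alone and combined with the p38 deletion. If both strains are as dim as the missense mutant, their description stands. If removing the factor brightens the p38 mutant, it acts as a repressor there and the description needs rewriting. I'm confident the gap is real, though repression remains only a possibility.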